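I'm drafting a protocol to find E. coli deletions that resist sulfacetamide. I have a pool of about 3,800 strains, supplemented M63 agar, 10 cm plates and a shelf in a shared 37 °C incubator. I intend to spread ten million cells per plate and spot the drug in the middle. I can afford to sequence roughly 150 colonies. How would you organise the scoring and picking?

The open choice in your protocol is when absence starts to count as evidence. People tend to settle that by copying a quicker version of the experiment, and then outcomes that merely need longer are recorded as not happening. Prion researchers meet this with brain slices. Tissue from normal mice takes months to lose neurons, so a schedule adapted from fast-degenerating, engineered tissue makes it appear undamaged.

You will have two tempting guides, the lawn and the two-day routine for other antibiotics. Neither reflects the pace of a cell that is resistant enough to divide but is still held back by sulfacetamide. Trusting either would shorten your gene list, perhaps to nothing.

Book that shelf for a week, because sulfonamide-resistant deletions can take that long to emerge. Set up three library plates and matching parent-only plates, which will show colonies due to spontaneous mutation or waning inhibition. Take a picture at 48 hours, but regard a bare zone as unresolved. On day seven, compare with the controls, sequence up to 48 colonies per library plate, and call only genes recovered from two or more separate colonies.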